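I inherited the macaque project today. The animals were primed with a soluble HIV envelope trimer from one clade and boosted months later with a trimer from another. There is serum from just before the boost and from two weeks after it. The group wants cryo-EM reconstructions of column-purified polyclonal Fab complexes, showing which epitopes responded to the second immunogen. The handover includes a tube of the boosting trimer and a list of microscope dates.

What must happen for me to see a Fab? It has to hang on by one binding site through the column and until freezing. A memory B cell has it easier, because many receptors share the load. So the boost could have recalled antibodies that leave the boosting trimer before I make a grid. Better resolution cannot recover those, and neither can loading more Fab.

They should hold the priming trimer better, so I need that protein too. That makes four separate preparations per animal, with each bleed on each trimer and equal times to freezing. I cannot drop the pre-boost sample on the priming trimer, or I would credit the boost with antibodies left over from the prime.

I will compare bleeds within each trimer and count a site if it appears or gains occupancy on either. Anything unseen goes down as undetected.

This reasoning has little direct support, so I will check sites unique to the priming trimer by competition on both sera and, if I can get a monoclonal, by Fab kinetics on both proteins.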